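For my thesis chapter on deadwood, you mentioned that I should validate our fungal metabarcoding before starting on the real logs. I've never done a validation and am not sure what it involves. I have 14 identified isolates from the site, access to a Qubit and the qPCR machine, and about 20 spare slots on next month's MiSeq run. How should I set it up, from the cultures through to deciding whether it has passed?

Validation means putting samples of known composition, called mock communities, through your exact workflow and checking that the right answer comes back. Start the cultures now, as growth is the slow step.

1. Grow each isolate on 2% malt extract agar for one to two weeks. A sterile cellophane overlay makes the mycelium easy to harvest.

2. Extract each separately with your planned kit and Sanger sequence the full ITS. This confirms identity and reveals isolates that your marker cannot separate.

3. Measure DNA by Qubit, dilute to 1 ng/µL and run qPCR with your metabarcoding primers. A late isolate suggests few rDNA copies, primer mismatch or inhibition.

4. Make one mock with equal DNA masses and a staggered one with members at roughly 20%, 5%, 1% and 0.1% of ITS copies by qPCR. Freeze aliquots as controls for every later run.

5. Extract some spare decayed wood and run qPCR neat and at 1:10. A shift well below 3.3 cycles indicates inhibition, so dilute or clean it up.

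6. Fill the 20 slots with three even mocks, three staggered mocks, three wood extracts spiked with the even mock, the same three unspiked, four replicate extractions of one homogenised wood sample, two extraction blanks and two PCR blanks. Amplify each independently, at about 25 to 30 cycles.

7. Write down your pass criteria, then run your intended pipeline. I would require every distinguishable isolate in the even and spiked mocks with the correct genus, consistent detection at 1%, under 1% unexpected reads in pure mocks, Bray-Curtis dissimilarity below about 0.15 between mock replicates, and blanks below 1% of typical sample depth.

Severalfold departures from expected proportions are normal, as are multiple sequence variants per isolate. If an isolate is missing or very scarce, search the raw reads for it. If it is well represented there, fix the filtering, merging or taxonomy, and otherwise suspect the primers or pooling. ITS2 quality can collapse mid-read in some genera, such as Trichoderma, so for filtering or merging losses, try sliding-window trimming before filtering (Trimmomatic, SLIDINGWINDOW:5:20) and check that your longest amplicons still merge. Dirty blanks call for fresh reagents, while inconsistent wood replicates usually need finer grinding.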